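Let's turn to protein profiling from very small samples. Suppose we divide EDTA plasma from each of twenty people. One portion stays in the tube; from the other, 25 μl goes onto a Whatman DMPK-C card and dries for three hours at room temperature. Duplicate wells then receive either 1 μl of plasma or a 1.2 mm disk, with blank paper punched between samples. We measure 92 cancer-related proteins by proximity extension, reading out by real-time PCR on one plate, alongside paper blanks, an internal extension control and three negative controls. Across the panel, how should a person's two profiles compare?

I'll begin with what the paper does besides hold the sample. Some cards contain chemicals that lyse cells and denature proteins, but DMPK-C is untreated cellulose. Drying could still unfold or trap a susceptible protein, and proximity extension needs two intact epitopes. However, three hours is mild, abundant plasma proteins protect the scarce ones and occupy adsorption sites, and the disk rehydrates directly in the antibody mixture. Scrambling the profile would take many-fold, selective losses across numerous targets, whereas I would expect only a few to suffer.

Could the other materials interfere with the reaction? EDTA is present in both portions and is diluted before the enzymatic steps. The extension control would reveal inhibition by the disk, paper blanks would reveal background, and intervening blank punches limit carryover. Both portions are plasma, so drying releases no extra blood-cell proteins.

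The paper also spreads the sample, which determines how much enters the well. If 25 μl makes a spot roughly 10 mm across, a 1.2 mm disk holds about 1.4% of it, or roughly 0.35 μl. Against 1 μl of liquid, that predicts a signal lower by about one to two PCR cycles in the linear range. The extension control will not correct this, but it is largely a shared offset and is small beside the range of signals across the panel.

I therefore expect each person's two profiles to agree closely in shape, with high correlation and most proteins detectable in both. Dried samples should generally read somewhat lower, roughly one to two log2 units, with a few proteins near the detection limit dropping out and occasional ones recovering poorly. I would punch from a consistent position and use the twenty pairs to estimate each protein's offset before treating values from the two formats as interchangeable.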